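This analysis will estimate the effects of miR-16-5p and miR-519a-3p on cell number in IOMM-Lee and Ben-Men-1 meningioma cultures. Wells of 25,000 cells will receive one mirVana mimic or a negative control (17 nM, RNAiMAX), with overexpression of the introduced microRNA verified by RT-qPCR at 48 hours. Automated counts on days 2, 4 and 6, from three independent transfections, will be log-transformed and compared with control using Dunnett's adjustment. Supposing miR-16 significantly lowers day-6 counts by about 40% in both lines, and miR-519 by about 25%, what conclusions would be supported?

The main thing to check is whether anything besides the microRNA sequence could produce those differences. RNAiMAX can stress cells, and any duplex can compete with endogenous microRNAs for Argonaute. However, your negative control brings the same lipid and the same amount of similarly modified RNA. To explain a 25 to 40% deficit, the delivery burden would have to differ substantially between duplexes in both lines, which is unlikely at 17 nM.

The lipid also affects your verification. Mimic held in endosomes or stuck to cells and plastic is extracted with everything else, so RT-qPCR can greatly overstate the amount loaded into Argonaute. That matters if you quote the fold increase as a functional dose or compare potency, but inactive mimic would not create a difference in counts.

Then there are the well surface and the harvest. Controls, especially fast-growing IOMM-Lee, may approach confluence by day 6, which would tend to shrink the difference. Washing removes dead and loosely attached cells, while incomplete trypsinisation leaves others behind. A pure recovery artefact would require selectively missing a quarter or more of the healthy cells, which is unlikely with these adherent lines and would be visible in the wells. Loss of dead cells is part of a real effect on cell number.

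Your results would therefore support the conclusion that each mimic reduces cell number relative to the negative control in both meningioma lines under these conditions, with day-6 ratios of about 0.60 for miR-16-5p and 0.75 for miR-519a-3p. Report these with back-transformed Dunnett intervals, using days 2 and 4 to show when the gap develops. The miR-16 effect is numerically larger, but claiming that the two differ needs a direct comparison. The findings are consistent with growth suppression, although counts alone do not separate slower division from increased death, identify targets, or establish what the endogenous microRNAs do in tumours.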